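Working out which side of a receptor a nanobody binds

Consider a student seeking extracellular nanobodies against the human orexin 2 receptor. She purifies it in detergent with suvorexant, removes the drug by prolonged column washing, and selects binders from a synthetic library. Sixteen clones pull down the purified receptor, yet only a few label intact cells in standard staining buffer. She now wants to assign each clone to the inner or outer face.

The suvorexant in the purification is the telling detail. Even after extensive washing, such preparations can yield extracellular nanobodies that bind cells only with the drug present. Whether this reflects residual drug or a conformation favored by detergent is unsettled. Either way, her negative stains identify neither face.

She should compare all sixteen clones in vehicle, suvorexant itself, an orexin agonist, and two chemically distinct antagonists. Cells first spend 30 minutes at 4°C in 10 µM ligand. An equal volume of nanobody is then added for an hour, at 250 nM final. Ligand must stay present through washing, detection, and measurement, at a concentration L that holds L/(L + Kd) near 99%. Usually 5 µM suffices, though weak ligands require more.

Among cells gated for surface receptor by an independent tag, a signal fivefold above ligand-matched, receptor-negative controls in any condition points to the outer face. Paired titrations with and without drug confirm any dependence. Clones that fail everywhere await permeabilized staining before being assigned to the inner face.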